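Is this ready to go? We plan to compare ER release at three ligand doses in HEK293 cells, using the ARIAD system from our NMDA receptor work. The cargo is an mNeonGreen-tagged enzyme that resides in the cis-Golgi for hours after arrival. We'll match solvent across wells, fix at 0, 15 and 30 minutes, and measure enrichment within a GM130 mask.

Solvent effects won't confound the doses, since you've matched them. You are using the amount at one site to judge delivery, which can mislead when cargo slips away during the measurement or never stops there. Successful export then looks like retention.

Your enzyme, though, goes to that very compartment and stays far longer than your experiment lasts. With negligible departure, enrichment tracks arrival.

Your receptors are a different matter. GluN1/GluN3A collects in the Golgi, but GluN1/GluN2A can reach the surface without detectably doing so, for reasons not yet established. Experience varies among labs, so check that when you return to them, expecting to compare variants by surface staining at 60 minutes. The enzyme needs no such step. Run it as written, divide mean fluorescence inside the GM130 mask by the mean outside, and compare the rise across doses.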